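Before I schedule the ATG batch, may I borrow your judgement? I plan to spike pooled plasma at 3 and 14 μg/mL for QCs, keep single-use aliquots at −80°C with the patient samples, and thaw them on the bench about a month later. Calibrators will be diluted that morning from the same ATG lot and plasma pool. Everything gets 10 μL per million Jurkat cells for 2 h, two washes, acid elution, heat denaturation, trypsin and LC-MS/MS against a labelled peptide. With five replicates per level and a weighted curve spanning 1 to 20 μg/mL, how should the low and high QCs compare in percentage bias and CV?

Following the antibody from the spike, I see that the QCs differ from the calibrators mainly by a month in the freezer and one thaw. Could it aggregate or stick to the tube? IgG is robust at −80°C, and plasma proteins outweigh it by thousands to one, covering the surfaces. A loss of around 10% would begin to matter, but I'd expect much less once the aliquots are thawed and mixed.

Next, 30 or 140 ng of ATG meets a million cells. The high QC supplies roughly 560,000 IgG molecules per cell, of which only a minority can bind, spread across many antigens. Strong saturation would flatten the curve and inflate the high QC's CV, but that seems unlikely at this load, and calibrators extending to 20 μg/mL would expose it.

After capture, some cells are lost in washing, some antibody stays behind at elution, and some escapes digestion. The labelled peptide cannot correct those losses, but the calibrators share them, so they mainly add similar percentage scatter at both levels. Background and integration noise weigh more on the low QC, although it sits at three times the lowest calibrator and weighting protects that end of the fit.

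I expect both QCs to show small, comparable biases with no particular direction, probably within 15%. As rough estimates, CVs should be around 5 to 15%, with the low QC similar to or slightly worse than the high one. Five replicates may not resolve that difference. I'd schedule the batch as planned.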